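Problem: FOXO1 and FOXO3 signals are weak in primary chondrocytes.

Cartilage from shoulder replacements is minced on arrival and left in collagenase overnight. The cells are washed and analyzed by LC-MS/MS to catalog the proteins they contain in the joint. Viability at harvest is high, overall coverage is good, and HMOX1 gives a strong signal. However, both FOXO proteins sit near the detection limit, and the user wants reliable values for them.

Strong HMOX1 alongside weak FOXO proteins suggests that the cells responded to isolation while alive. Treat the next specimen with 0.1% paraformaldehyde for 2 hours at 4°C, and wash it before starting digestion. Cells remain recoverable, and coverage can still reach about 7,000 proteins. Do not count on speed or translation inhibitors, which leave protein turnover incomplete: synthesis stops while degradation proceeds. The pattern alone is not proof, so fix a matched portion after digestion and look for lower HMOX1 and better FOXO retention in the portion fixed first.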